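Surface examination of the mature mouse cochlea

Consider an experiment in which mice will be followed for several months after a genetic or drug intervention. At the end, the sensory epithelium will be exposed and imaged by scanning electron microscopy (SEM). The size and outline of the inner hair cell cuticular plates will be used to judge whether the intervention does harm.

The neat plates of a young mouse are an unsafe standard for this purpose. Wild-type plates can enlarge and develop a small knob by four months, when two-dimensional SEM area fails to distinguish them from the swelling of diap3 overexpression. This is known from one FVB/NJ colony and should be checked for in others.

1. Most importantly, include untreated wild types at every age, with a minimum of three cochleas per group. Match colony, processing, cochlear position and viewing angle.
2. Record plate and bundle abnormalities separately, each per cell examined.
3. Score older controls blind alongside identically prepared controls aged one to two months. Low flag rates in both support ordinary SEM. A high rate in the young calls for reviewing criteria and preparation, then repeating.
4. If the rate is high only in older controls, compare plate interiors between same-age groups by transmission electron microscopy, cutting radially at one matched position. Its ability to separate older groups is not established.

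Whenever many control plates are flagged, demand more than enlargement before blaming the intervention.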